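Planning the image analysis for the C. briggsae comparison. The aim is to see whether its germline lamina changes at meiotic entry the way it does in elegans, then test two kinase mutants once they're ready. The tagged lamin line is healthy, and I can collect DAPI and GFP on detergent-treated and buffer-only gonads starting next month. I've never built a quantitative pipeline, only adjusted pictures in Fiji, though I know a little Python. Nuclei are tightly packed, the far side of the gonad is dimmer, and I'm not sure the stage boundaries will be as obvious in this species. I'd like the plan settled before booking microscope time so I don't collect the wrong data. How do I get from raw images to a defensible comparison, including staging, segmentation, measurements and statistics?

I'd plan two main readouts, treating each gonad as one observation: rim intensity in detergent versus buffer-only gonads, and the rim-to-interior ratio in the buffer-only ones. In elegans that ratio falls at meiotic entry, and a partial mutant can lose the fall yet extract normally. It needs validating in briggsae, so book a pilot of five gonads per condition, with elegans alongside, and analyze it before collecting more.

Use a confocal with a 60x or 63x oil objective, roughly 100 nm pixels and 0.3 µm steps, with fixed settings that put the dim nuclear interior above background without saturating the rim. Image from the distal tip through pachytene, and analyze only the near layer of nuclei, which avoids most depth dimming.

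Stage from DAPI alone, blind to treatment. Record position in rows from the tip, and define meiotic entry as the first row with at least two crescent nuclei. If crescents are unclear, use normalized distance and calibrate it with EdU labeling or a meiotic antibody.

Segment on DAPI too, so that extracted nuclei aren't lost, but refine outlines on lamin where visible, since crescents don't fill the nucleus. Cellpose handles crowding well, but check it against a few hand-outlined gonads. With scikit-image, measure mean background-subtracted GFP in a ring about 0.4 µm wide and in the interior at each nucleus's middle plane, as projections mix the two. If segmentation struggles, hand-tracing 15 nuclei per zone in Fiji is defensible.

Calculate each gonad's early meiotic to premeiotic ratio for both readouts, aiming for ten gonads per condition on each of three days. For rim intensity, model the log ratio with treatment, species or genotype, their interaction, and day as a block. The interaction tests whether extractability differs. For rim-to-interior, drop the treatment terms. Mutant values nearer 1 than wild type suggest impaired redistribution, even with normal extraction. Keep absolute intensities as well, since mutants could alter your premeiotic reference.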